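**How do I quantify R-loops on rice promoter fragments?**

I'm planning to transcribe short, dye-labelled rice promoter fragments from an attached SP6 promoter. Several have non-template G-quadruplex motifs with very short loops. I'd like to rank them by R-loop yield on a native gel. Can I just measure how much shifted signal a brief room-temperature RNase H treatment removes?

You could rank the short-loop fragments too low. On short T7-transcribed duplexes, such quadruplex R-loops partly survive mild digestion. That's unsettled for SP6, and labs' results vary, so start with the T7 approach and check your digest. Identify the bands by replacing GTP: with T7, ITP prevents both R-loop bands and 7-deaza-GTP suppresses the slower. Exclude anything matching a quadruplex-only marker. Digestion for 15 to 30 minutes at 37 °C may clear both. Unless your digest does, rank by their summed signal over total DNA in the undigested lane.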